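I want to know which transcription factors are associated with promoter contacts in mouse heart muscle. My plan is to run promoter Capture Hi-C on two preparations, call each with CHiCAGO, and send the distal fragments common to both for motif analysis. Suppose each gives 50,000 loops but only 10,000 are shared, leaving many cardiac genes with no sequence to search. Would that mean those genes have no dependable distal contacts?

I couldn't conclude that. One fifth is ordinary exact agreement for CHiCAGO, and good replicates often put peaks on neighbouring fragments. My filter could be stripping supported regions out of the motif search. GOTHiC might agree about half the time, but that wouldn't make its loops better.

I need each call's distance to the closest call for that bait in the other preparation. Then I'll count matches at identical fragments, 2.5 kb and 20 kb. Labs get differing results here, so I'll also scramble one list, holding calls per bait and the spread of bait distances fixed. The telling number is the share of initially unmatched calls that acquires a partner, real versus scrambled.

I expect only partial recovery, and a motif inside a 20 kb match won't identify the contacting enhancer. If the two shares are alike, I'll keep the exact list. If the real one is far higher, I'll report both kinds of agreement and search the regions supported at the tightest window that retains most of the gain.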